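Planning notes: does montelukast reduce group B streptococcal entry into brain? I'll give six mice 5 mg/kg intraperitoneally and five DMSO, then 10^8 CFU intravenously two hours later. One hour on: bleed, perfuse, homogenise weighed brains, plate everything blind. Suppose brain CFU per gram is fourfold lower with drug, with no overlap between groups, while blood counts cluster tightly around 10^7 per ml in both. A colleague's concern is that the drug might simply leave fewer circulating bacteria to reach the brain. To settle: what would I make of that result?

The natural reading is that montelukast reduces bacterial entry into brain. Could lower exposure explain it instead? Treated mice would need roughly fourfold fewer circulating bacteria over the hour, yet both groups cluster tightly around 10^7 per ml. They receive the same inoculum directly into blood, and an hour leaves little time for a large drop followed by regrowth to exactly the control level. The blood counts therefore answer my colleague's concern. Complete separation of six mice from five is also convincing (two-sided rank test, p about 0.004). I would conclude that pretreatment reduces early brain entry about fourfold at comparable bacteraemia, and plot blood and brain counts side by side.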